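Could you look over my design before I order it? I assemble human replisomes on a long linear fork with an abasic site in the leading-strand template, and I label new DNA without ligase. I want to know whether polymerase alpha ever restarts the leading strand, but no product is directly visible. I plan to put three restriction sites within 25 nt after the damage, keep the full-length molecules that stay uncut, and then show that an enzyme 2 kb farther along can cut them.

Spread those sites to about 20, 50 and 85 nt, using different enzymes. Lagging-strand daughters can survive cutting beside the lesion, whereas re-priming gaps can exceed 85 nt. Your distant cut would accept both, since both are duplex there.

Digest with one, two or all three enzymes, then run native and denaturing dimensions. Choose the shortest window that eliminates Okazaki fragments but keeps both stalled and restart strands. These distances rest on qualitative yeast evidence, so let that series calibrate your human system. Shorter gaps are lost, making recovery a lower bound.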